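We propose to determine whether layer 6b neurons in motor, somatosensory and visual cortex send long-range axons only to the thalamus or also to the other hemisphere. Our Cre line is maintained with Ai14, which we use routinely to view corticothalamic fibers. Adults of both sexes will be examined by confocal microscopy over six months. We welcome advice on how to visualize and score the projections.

Review. It will be tempting to let a tool proven on the dominant pathway rule on a lesser one. Yet weak capacities often need a stronger input before they show at all. Bacillus mutants with a substitute route for ammonium assimilation can fail to appear on ordinary minimal agar, probably because it supplies only enough for the efficient native route.

Your reporter is that ordinary medium, and callosal axons are the route likely to go unnoticed. You would be drawn toward a false "thalamus only". Ai14 can indeed leave this population's callosal projection invisible, probably through faint labeling, so good thalamic signal doesn't establish adequate sensitivity.

Please specify unilateral injections of a strong Cre-dependent label, such as 200 nL of AAV2-CAG-Flex-ArchT-GFP, expressed for three to four weeks. Keep all three areas, since sensory injections appear less consistent than motor ones, though the evidence is limited. Include large injections, and confirm that GFP somata are tdTomato-positive and restricted to the intended layer and side. Score serial sections of the opposite cortex, beginning with the mirror area, as well as the callosum, and report any negative with the areas and injection sizes tested.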